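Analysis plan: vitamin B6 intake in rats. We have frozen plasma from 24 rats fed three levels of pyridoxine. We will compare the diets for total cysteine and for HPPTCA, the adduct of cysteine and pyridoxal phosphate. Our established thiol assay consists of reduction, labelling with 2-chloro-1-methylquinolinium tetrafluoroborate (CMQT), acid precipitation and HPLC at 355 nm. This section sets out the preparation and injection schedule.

One of our two analytes has no free thiol. HPPTCA holds its sulfur in a thiazolidine ring, which probably opens in acid, so leftover CMQT labels it only after acidification. Its peak needs about five hours at room temperature to develop and then lasts at least 48 hours. Prompt injection would give normal cysteine values but miss most of the HPPTCA.

We will reduce 50 µL plasma for 15 minutes with 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. We will add 10 µL of 0.1 M CMQT, followed five minutes later by 10 µL of 3 M perchloric acid. Every tube, including calibrators in pooled rat plasma, will then stand for five hours at room temperature before centrifugation. None will be chilled, neutralized or stripped of CMQT during that period.

These timings come from one laboratory and may differ in our material. We will first inject one preparation hourly and again the following day, then run all three diet groups within the plateau.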